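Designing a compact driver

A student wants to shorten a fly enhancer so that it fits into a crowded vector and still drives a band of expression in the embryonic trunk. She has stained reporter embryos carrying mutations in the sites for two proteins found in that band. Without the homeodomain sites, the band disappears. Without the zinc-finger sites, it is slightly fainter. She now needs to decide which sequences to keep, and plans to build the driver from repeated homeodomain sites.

That design assumes the homeodomain sites supply activation. They may instead restrain a repressor at the zinc-finger sites, which would look unimportant while restrained. Before designing the driver, mutate both sets together and stain this reporter beside the original three, normalizing to a co-stained reference. If the band returns relative to the homeodomain mutant, the homeodomain sites block repression and other sequences can supply activation, so the repeats alone might drive nothing. If it stays absent, activation remains plausible, although protection from some other repressor is still possible.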